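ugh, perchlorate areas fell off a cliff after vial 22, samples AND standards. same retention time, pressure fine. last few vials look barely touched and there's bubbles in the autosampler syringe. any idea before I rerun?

It sounds like the autosampler is drawing air and underfilling the loop. Normal retention and pressure suggest the pump and column are fine. Check these in order:

1. The wash bottle may have run dry, or its line may have lifted out, so the syringe lost its prime. Refill with degassed liquid and prime until the bubbles are gone.
2. If bubbles return, suspect a loose fitting or worn plunger seal. Snug up the syringe and sample line connections, and replace the syringe if air enters around the plunger.
3. If it primes cleanly but bubbles appear when drawing sample, the needle may be blocked, perhaps by septum debris. Flush or replace it, and check that it reaches the liquid.

Before committing the batch, weigh a vial before and after an injection, since 1 mg is about 1 µL, and compare the loss with the programmed draw. Then run three injections of a mid-level standard and check that the areas are back to normal. If they're still low, fill the loop manually if you can. A normal area points to the autosampler, while a low one makes the injection valve the next suspect.

Rerun everything after the last passing check standard, as vials before 22 may have been slightly short too.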